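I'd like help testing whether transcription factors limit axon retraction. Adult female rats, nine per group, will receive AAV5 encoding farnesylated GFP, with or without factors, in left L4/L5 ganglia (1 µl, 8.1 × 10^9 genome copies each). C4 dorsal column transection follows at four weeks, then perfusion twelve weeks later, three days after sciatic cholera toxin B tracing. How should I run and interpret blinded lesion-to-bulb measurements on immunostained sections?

Farnesylated GFP associates with membranes, outlining transduced axons and their terminal bulbs, while cholera toxin B traces myelinated sciatic afferents independently of transduction. After transection, these ascending axons withdraw caudally from the lesion.

Could the vector or prolonged GFP expression add to that dieback? This dose is ordinary for ganglion injection and generally well tolerated, and the bulbs lie centimetres from the injection site. Both groups also receive the same dose and reporter for sixteen weeks, so any small contribution is shared and would not explain a difference between them.

Cut serial sagittal sections, stain for GFP, tracer and GFAP, and code the slides. In systematically sampled sections, measure from the GFAP-defined caudal lesion border to each GFP-positive, tracer-positive bulb. Exclude animals with tracer in the gracile nucleus, which indicates spared fibres. Average within each rat and compare groups with the rat as the unit, reporting the difference and confidence interval.

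Shorter distances with the factors mean less net retraction at twelve weeks, whether through reduced dieback or regrowth towards the lesion.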